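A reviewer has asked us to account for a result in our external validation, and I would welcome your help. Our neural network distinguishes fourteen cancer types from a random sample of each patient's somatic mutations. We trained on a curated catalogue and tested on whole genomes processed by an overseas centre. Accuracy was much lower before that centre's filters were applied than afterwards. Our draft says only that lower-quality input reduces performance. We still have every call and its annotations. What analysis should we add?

False somatic calls are often concentrated in particular contexts, because sequencing and alignment make the same mistakes in sample after sample. Your draft sentence misses the possibility that one such mistake explains most of the decline. It could fill your network's random sample at the expense of real mutations and steer patients towards the same wrong answers. Excluding it alone can close about four-fifths of the gap, even while every other failed call remains.

Build the response around that test. Before exploring, put aside a portion of the patients. For the rest, obtain pre-filter and post-filter accuracy from identical weights, averaged over repeated draws.

To find candidates, draw the 96-category trinucleotide profiles of failing calls, surviving calls and your catalogue, cancer by cancer. Order the categories by their surplus among failures, favouring those raised in cancers with little biology in common. Then widen the window around these sites to see whether they cluster in stretches of one repeated base, such as guanine.

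Your main figure should show what happens when each candidate is excluded individually from the pre-filter data. Use the annotations or repeat context to retain authentic mutations in that category. Plot the fraction recovered, which is (accuracy after exclusion − pre-filter accuracy) divided by (post-filter accuracy − pre-filter accuracy). Replicate the largest effect in the untouched patients, beside a control excluding the same number of failures from other categories. Should nothing dominate, show a cumulative exclusion curve. Errors spanning many categories, including germline contamination, could give that outcome.

In the revision, give your measured fraction, since it is uncertain how widely four-fifths holds. Describe the crowding and steering as likely explanations, because this analysis does not test them directly. Recommend complete filtering to users, and avoid suggesting that another architecture would be immune. Discuss any remaining distance from your internal validation separately, as callers and populations also differ.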